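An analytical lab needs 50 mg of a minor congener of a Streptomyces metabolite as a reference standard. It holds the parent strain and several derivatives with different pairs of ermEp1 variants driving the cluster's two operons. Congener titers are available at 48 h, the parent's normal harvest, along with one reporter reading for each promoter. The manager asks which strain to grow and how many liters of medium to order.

Establish each strain's production curve for the wanted congener before calculating any volume.

**Question 1. How should the curves be obtained, and why are the existing titers insufficient?**

Grow the parent and candidates in triplicate. Measure every congener and dry biomass at 12 h intervals for at least 96 h, adding points between 12 and 30 h, and continue until production plateaus. Report onset as the span between the last negative and first positive samples.

Nominally constitutive promoters can postpone production by around half a day and keep it going for days after the parent stops. The congener mixture may shift too. Using 48 h values could therefore select the wrong strain and inflate the order. The delay is known from very few strains, so these curves must decide whether it applies.

**Question 2. Can the reporter readings identify the best strain?**

They cannot, because one reading reveals neither timing nor how well two operons work together. Follow reporters for the native and synthetic promoters in the production host and medium, at the product sampling times. Calculate specific activity as (sample activity − promoterless activity) / dry biomass, and confirm cluster expression by measuring RNA. Include single replacements to test whether an effect needs the pair.

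Select on the wanted congener itself. Two strong promoters may enrich it even while total output falls. If no candidate is adequate, randomize both promoters together in a tolerant host, retain the −10 and −35 boxes, and screen about a hundred clones near 90 h.

**Question 3. How is the order calculated?**

Use volume in liters = 50 mg / (C × R). Here C is the congener's concentration in mg/L at the chosen strain's own best harvest time, and R is the fraction recovered through purification. Add a margin for variation between cultures, and schedule the harvest before any decline in titer.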